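Fluorometry of stored algae is meant to tell whether they still photosynthesise. The usual reading, taken after dark adaptation, reports only the potential efficiency of whatever machinery still fluoresces. It can look healthy when electron flow under light is undetectable. Any measure of readiness can overrate performance in this way.

We keep that in mind when reviewing plans like this one.

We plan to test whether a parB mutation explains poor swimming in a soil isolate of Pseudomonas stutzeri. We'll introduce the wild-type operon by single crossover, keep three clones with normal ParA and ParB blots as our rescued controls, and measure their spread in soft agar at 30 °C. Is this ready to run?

The clones earn the label "rescued" on readiness alone. Your blot corresponds to the dark reading, and segregation and swimming to electron flow. If those clones swam badly, you might wrongly clear parB.

In P. aeruginosa, limited evidence shows that such integrants can retain both defects despite normal-looking protein levels, for unknown reasons. Your species may differ, but we advise one revision before you start.

Base the test on a restored native locus. Include sacB for counterselection, obtain the second crossover, and check by PCR and sequencing that the vector, duplication and mutation have gone. Then assay swimming and anucleate cells in matched cultures of wild type, mutant, integrant and revertant, counting at least 5,000 cells before claiming full rescue. If the replaced region is responsible, the revertant should recover.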